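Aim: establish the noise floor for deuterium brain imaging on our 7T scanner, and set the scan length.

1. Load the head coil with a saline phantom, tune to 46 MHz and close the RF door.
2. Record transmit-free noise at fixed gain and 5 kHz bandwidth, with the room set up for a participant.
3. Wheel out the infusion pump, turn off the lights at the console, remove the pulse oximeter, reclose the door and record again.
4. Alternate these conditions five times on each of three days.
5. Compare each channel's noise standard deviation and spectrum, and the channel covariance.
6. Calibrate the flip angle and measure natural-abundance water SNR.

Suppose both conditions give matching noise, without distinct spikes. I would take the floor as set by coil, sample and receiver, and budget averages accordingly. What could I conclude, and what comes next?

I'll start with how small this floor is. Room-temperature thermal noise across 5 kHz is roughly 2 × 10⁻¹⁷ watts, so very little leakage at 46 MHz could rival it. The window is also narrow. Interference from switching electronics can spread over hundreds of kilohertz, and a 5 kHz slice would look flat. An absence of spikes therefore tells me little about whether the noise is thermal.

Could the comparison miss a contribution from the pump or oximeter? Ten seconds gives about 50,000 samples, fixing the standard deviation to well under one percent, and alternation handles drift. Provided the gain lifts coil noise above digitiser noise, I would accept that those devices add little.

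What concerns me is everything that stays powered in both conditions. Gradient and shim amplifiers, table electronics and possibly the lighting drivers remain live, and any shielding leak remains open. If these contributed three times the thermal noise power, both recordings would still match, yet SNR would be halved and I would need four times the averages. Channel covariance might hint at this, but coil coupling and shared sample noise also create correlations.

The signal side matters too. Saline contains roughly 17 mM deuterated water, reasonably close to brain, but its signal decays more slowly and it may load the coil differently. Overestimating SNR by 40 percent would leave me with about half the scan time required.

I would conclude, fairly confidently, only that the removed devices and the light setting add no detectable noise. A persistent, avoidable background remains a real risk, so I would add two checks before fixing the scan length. First, are the lights electrically off when the room is dark? The console may only tell their drivers to give no light, leaving them free to radiate equally in both recordings. Cutting their power tests that directly.

I would ask facilities staff to identify the magnet room lighting breaker and confirm that oxygen monitoring, ventilation, the intercom and emergency lighting work without it. With the phantom loaded, the door closed and gain and bandwidth unchanged, I would record lights on, console off and breaker off, cycling through them five times. Then I would divide each channel's noise standard deviation by its breaker-off value. A ratio of 1.2, for example, means 44% more scan time. If the noise repeatably falls, the breaker should stay off for all calibration and participant acquisitions. If it does not, the console switch is sufficient and lighting is cleared as a source.

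Second, I would measure natural-abundance water SNR in a volunteer in the quietest state, using the intended sequence, and only then budget the averages.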